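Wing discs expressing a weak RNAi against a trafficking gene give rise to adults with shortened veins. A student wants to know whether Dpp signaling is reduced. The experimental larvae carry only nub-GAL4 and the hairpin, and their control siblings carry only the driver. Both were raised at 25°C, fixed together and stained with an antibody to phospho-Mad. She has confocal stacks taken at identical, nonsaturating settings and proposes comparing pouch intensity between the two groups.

Compare the two groups directly, as proposed. The calculation follows from how the signal arises.

Measured intensity is approximately I = b + kS, where b is background, k reflects staining and imaging efficiency, and S is the phospho-Mad present at fixation. Processing the samples together makes k about equal in both groups. Subtracting background and dividing therefore gives:

S(knockdown) / S(control) = [I(knockdown) − b] / [I(control) − b].

This ratio would be harder to interpret if the larvae carried a pathway reporter such as dpp-lacZ. A transgene is present throughout development and can worsen a partial knockdown while leaving controls normal. One would then need to compare the knockdown with and without it.

These larvae carry no reporter, and the antibody arrived after fixation, so the readout cannot have influenced their development. No additional reporter crosses are needed.

Measure the same pouch region in each disc, subtract background, and average within each larva. Report the ratio of group means with a confidence interval. A ratio clearly below one indicates reduced Dpp signaling.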